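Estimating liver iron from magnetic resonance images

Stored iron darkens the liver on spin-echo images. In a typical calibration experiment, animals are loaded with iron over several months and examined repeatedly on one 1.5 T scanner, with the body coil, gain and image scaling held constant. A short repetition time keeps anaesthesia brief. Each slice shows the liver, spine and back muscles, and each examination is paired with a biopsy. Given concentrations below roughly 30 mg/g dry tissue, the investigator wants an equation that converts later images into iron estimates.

It is customary to divide liver intensity by muscle intensity, which cancels any scaling common to both. On a stable scanner, however, little scaling variation exists, and the quotient acquires all the variability of the muscle reading. The correction can therefore add more scatter than it removes, particularly at short repetition time (TR) and iron below about 34 mg/g.

Begin with the plain liver mean, S, from a region about 10 × 10 mm on a central slice, clear of vessels and artifacts. Fit ln(biopsy iron) = a + b × S, and estimate iron as exp(a + b × S). The slope will be negative. Fit the ratio in the same way, retaining it only if residual scatter falls. A slight benefit is more likely at a TR near 1200 ms.

This guidance rests on limited minipig evidence, so test predictions on animals excluded from the fit. Monitor drift with a phantom, and remember that a change of scanner, coil, gain or scaling invalidates an equation built on raw intensity.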